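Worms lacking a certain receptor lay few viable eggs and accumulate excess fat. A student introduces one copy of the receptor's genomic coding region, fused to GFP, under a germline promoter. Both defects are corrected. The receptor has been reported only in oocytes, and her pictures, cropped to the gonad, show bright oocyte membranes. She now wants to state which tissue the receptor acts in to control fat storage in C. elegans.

**1. Does the rescue place the receptor's action in the germline?**

It does not yet, because rescue shows only that the protein works. Her construct retains native introns, which may contain enhancers. A single-copy germline construct encoding an oocyte protein can also be expressed in the intestine, possibly through intronic GATA-factor sites, although that cause is untested. Gut expression could be what corrects the fat.

**2. How should she find out whether the gut contains the fusion?**

She should scan the introns for leads, then image whole worms, including long exposures. Instead of dismissing gut glow as autofluorescence, she should subtract the mean intestinal intensity of age-matched untagged worms imaged identically. A remainder beyond control variation, specific to GFP and seen in independent insertions, is probably real. Transgene RNA in the gut would indicate local production.

**3. If the gut expresses it, what would justify her conclusion?**

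She must remove that expression and show that rescue persists. She can insert a cDNA version with synthetic introns at the same locus, verify its pattern and remeasure fat. Whether the native gene is expressed in the gut requires examining the endogenous product.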